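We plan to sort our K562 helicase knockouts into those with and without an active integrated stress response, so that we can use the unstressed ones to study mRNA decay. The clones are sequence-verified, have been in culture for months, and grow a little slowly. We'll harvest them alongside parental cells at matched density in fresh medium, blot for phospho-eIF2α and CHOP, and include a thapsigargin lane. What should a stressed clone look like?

Crowding and spent medium would be the usual worry, but your matched harvest takes care of those. I'd think more about using the signs of a sudden insult to detect one that has lasted months. Responses often subside under continued pressure, probably through adaptation. Female fruit flies held in cold, short days nearly stop making yolk by three weeks, then resume without being warmed, so a late dissection understates what the cold does.

Your continuing pressure is the missing helicase, and feedback may have damped both your markers. A mildly stressed clone can therefore look just like the parent, even in its ATF4 target transcripts, and end up in your unstressed set. Thapsigargin shows only that you can see a large response.

Measure ATF4 translation, which on limited evidence remains detectably raised in such cells. Transduce each line with a red fluorescent protein behind ATF4's two upstream open reading frames, plus GFP from a separate copy of the same promoter. Collect at least 5,000 single cells per sample by flow cytometry on four days, and divide each median red/GFP ratio by that day's vehicle-treated parental value. Class a knockout as stressed if independent clones reproducibly exceed 1, and both ISRIB (500 nM, 24 hours) and re-expressing the helicase bring them back toward the parent.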